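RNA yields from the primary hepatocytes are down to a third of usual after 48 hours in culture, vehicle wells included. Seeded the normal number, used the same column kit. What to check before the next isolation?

First find out whether the cells are still there at 48 hours, because poor attachment or early death is likelier than a failed extraction. Look at any photos and your isolation records. Sparse wells point to the cells or coating, while a full, healthy monolayer points to lysis or the columns.

A stressed prep can attach badly despite a normal count. Check for lower viability, a new collagenase lot, longer digestion or perfusate below 37°C at the cannula. Aim for at least 85% viability, spin at 50 g, and clean up marginal preps with Percoll.

Next, check whether the collagen, plates, medium or supplements changed, and verify incubator CO2 and humidity. Coat fresh plates, resuspend gently and often while seeding because hepatocytes settle fast, and change the medium after 3 to 4 hours.

You can test the kit now on a dependable cell pellet. Confirm that ethanol was added to the wash buffer, make fresh binding ethanol, and homogenize thoroughly, since viscous lysates clog columns.

On the next isolation, freeze one well's worth of cells before plating, then photograph and harvest wells at 4, 24 and 48 hours. Low yield from the pellet implicates counting or extraction, a drop at 4 hours means poor attachment, and a later decline suggests culture conditions. If that decline persists, try a Matrigel overlay or harvest at 24 hours.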